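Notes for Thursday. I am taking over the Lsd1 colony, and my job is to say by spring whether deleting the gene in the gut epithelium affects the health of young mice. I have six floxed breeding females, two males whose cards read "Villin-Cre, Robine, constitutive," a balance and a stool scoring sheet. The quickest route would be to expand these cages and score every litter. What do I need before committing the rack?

I need to see where the protein remains. These males can sire knockouts with undeleted patches that look fine, although full Lsd1 loss through JAX 021504 means poor weight gain and usually diarrhea. Scoring alone could falsely reassure me.

I'll order that stock and stain LSD1 in small intestine and colon from both crosses, against Cre-negative siblings. Other labs' results are mixed, so I'll also rear a small cohort of each in parallel, with littermate controls, comparing weight and stool over weeks 2-12. The rack goes to a driver that clears the whole epithelium.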